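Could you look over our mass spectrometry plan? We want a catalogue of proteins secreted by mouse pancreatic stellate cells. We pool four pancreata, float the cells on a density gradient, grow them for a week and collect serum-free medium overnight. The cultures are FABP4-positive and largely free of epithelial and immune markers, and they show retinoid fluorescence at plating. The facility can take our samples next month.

First count the mesothelial cells in a sister dish on the day you collect medium. Co-stain for GPM6A, which identifies them, and SCA1, which identifies the fibroblasts, using all nucleated cells as the denominator. Mesothelium travels with stellate cells through the gradient, expresses Fabp4 and escapes your other checks. Perhaps one cell in three could be mesothelial, and a peptide in the medium carries no record of which cell released it. That proportion rests on little evidence and can shift in culture, so the timing of your count matters.

Next, support the staining with qPCR. Msln and Upk1b report mesothelium, while Dpt and Ly6a report fibroblasts.

If you find more than a few percent mesothelium, sort before conditioning the medium. Keep cells positive for retinoid and SCA1 and negative for F4/80. Also exclude CD31 and CD45, since endothelium and some leukocytes carry SCA1.

Recheck the replated cells at collection. Look for a steep loss of Msln and Upk1b with Dpt preserved. A sensible, unvalidated goal is 90% or more SCA1-positive cells with GPM6A below 5%.

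Finally, measure Acta2 against an unsorted culture, because activation from sorting could alter secretion.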